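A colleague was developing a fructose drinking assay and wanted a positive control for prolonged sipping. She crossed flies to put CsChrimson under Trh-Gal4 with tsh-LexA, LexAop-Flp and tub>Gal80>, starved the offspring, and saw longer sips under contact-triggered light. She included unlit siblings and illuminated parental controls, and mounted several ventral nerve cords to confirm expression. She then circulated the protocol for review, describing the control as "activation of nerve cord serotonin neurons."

The flies may serve well as a positive control, but the description claims a location that she has not established. Her controls tie the change to activation, and her slides show expression in the cord. Neither tells her what is labeled in the head.

This combination can retain a few brain neurons in the lateral subesophageal (SEL) and posterior lateral protocerebral (PLP) clusters. The SEL cells match sugar-responsive neurons in position, making them plausible contributors to a fructose response. Whether they actually promote feeding is unproven.

She should dissect brains from several flies of the assay genotype, stain for the effector tag and serotonin, and count cells in those two clusters. Unless both prove unlabeled, the protocol should read, "Combined activation of serotonergic nerve cord, SEL and PLP neurons prolongs sips in starved flies."

Adding a brain-restricted tsh-Gal80 line would not settle the location, even if it shortened sips, because a few brain cells can act oppositely to the whole set. To keep her original wording, she must remove the residual brain expression, confirm that by imaging, and show that sips still lengthen.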